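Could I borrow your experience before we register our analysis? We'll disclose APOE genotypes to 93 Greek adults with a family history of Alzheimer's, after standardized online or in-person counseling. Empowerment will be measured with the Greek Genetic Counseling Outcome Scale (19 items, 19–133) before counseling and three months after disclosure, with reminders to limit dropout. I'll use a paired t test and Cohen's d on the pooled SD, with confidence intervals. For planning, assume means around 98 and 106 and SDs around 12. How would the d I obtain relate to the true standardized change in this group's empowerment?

The planning values give d = (106 − 98)/12, or about 0.67. If that estimate proved misleading despite standardized counseling and a correct analysis, the cause would most likely lie in how the scale records empowerment or in who returns it.

One candidate is a ceiling that compresses follow-up scores and shrinks the denominator. The maximum of 133, however, is 2.25 SDs above the follow-up mean and nearly three above baseline. With roughly normal scores, only about 1% would reach it at follow-up, reducing the pooled SD by under 1% while also slightly reducing the mean gain. Material distortion would require something like 15–20% of participants at the limit. Moderate skew is likewise little threat to a paired t test with 93 people.

A second candidate is selective dropout, since people distressed by an ε4 result might not respond. If 10% were lost and their true gain were zero, an observed eight-point gain would represent 7.2 points overall, moving d from 0.67 to 0.60. A different conclusion would need much heavier or more selective loss, which the reminders make less likely.

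Ordinary measurement error works the other way by widening the SD. A reliability of roughly 0.85 would make d about 8% smaller than its error-free value. Both effects are modest beside sampling uncertainty: assuming a correlation of 0.5 between occasions, the 95% interval would be roughly 0.45 to 0.89.

The obtained d should therefore be a reasonable, approximately unbiased estimate of this group's standardized change, near 0.67 with an uncertainty of about ±0.2, and there is no reason to expect meaningful inflation. The analysis can be registered as planned, with an interval that accounts for pairing. It will describe change across counseling and disclosure together, without isolating its cause.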